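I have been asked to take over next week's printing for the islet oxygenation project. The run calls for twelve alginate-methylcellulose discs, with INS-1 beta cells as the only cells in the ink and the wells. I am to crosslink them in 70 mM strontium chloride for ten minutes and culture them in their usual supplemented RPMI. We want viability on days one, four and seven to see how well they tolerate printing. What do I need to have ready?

Strontium followed by RPMI makes me stop and think, because that order matters for printed Scenedesmus. When those algae go directly from the bath into RPMI-based co-culture medium, they look normal, then fail to grow and have no measurable photosynthesis by the fourth day. They need five minutes in their own TRIS-phosphate medium first, and a quick rinse is too short.

But my discs and wells contain only INS-1 cells. The soak exists to protect algae, and I have none to protect. Beta cells tolerate it, but that is no reason to add it. I can use the ordinary transfer and leave algal medium off my preparation list.

Here is how I will run it.

1. I will warm the supplemented RPMI and have sterile strontium solution ready before harvesting, so that the cells spend little time waiting.
2. I will label the plates, assigning four discs to each measurement day.
3. I will count the cells and check their starting viability, so that I do not blame printing for a poor suspension.
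4. I will mix them gently into the ink and print all twelve discs with the same settings.
5. I will cover the discs with 70 mM SrCl₂ and time ten minutes.
6. I will remove the bath, add their usual RPMI and return the plates to the incubator at 37 °C with 5% CO₂.
7. I will feed them on the normal schedule. On days one, four and seven, I will stain the assigned discs for live and dead cells and image comparable regions of each.

For the summary, I will calculate the live fraction in each disc and treat the disc as the replicate within this run. I will book the printer and microscope today, and the discs will go straight from crosslinking into their own medium.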